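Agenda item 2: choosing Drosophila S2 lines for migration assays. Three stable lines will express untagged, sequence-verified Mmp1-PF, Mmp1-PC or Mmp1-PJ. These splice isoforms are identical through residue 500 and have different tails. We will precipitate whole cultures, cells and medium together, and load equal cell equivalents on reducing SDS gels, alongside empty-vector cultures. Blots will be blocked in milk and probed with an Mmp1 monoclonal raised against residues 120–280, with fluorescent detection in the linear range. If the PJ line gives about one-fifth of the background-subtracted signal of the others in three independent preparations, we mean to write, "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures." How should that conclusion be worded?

A weaker band indicates less protein provided that the isoforms are recovered, transferred and recognised comparably. Recognition is the first consideration with splice variants. The antibody was raised against residues 120–280, which lie wholly within the sequence shared by all three verified constructs. Reduction and SDS denaturation make masking by a distant tail implausible, and no tag is present to be cleaved or obscured.

Different tails could readily change how much Mmp1 is secreted or retained at the membrane. That would undermine a comparison of lysates alone or medium alone, but precipitating whole cultures collects both pools. Equal cell equivalents then put the lines on the same basis. Selective loss during precipitation or resolubilisation is conceivable, although proteins sharing 500 residues are unlikely to differ fivefold in recovery into reducing SDS buffer. Modest size differences are similarly unlikely to alter transfer that much.

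Processing also needs consideration, because metalloproteinases can lose their prodomains or cleave their own tails. The antibody targets the catalytic region, so the usual activated and shed forms should remain detectable. Extensive degradation would remove signal, but it would also mean that the culture really contains less Mmp1 protein. The proposed sentence allows for that.

Empty-vector cultures account for endogenous Mmp1 and nonspecific bands, milk is a suitable block for this target, and linear fluorescent detection makes the ratio meaningful. Three independent preparations make a loading accident an unconvincing explanation for so large a difference. The stable lines may differ in copy number, transcription or protein turnover, but these would be causes of the difference. The sentence describes only what the cultures contain and attributes nothing to the PJ tail.

If the result is as described, the conclusion can be stated with high confidence as drafted: "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures."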